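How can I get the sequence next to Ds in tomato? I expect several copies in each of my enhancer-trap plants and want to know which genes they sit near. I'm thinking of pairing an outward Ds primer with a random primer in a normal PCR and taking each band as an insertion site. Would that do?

You could end up scoring random-primer products as insertions. Borrow the ligation-free, unnested protocol that works for maize Ac, adding single-primer controls because tomato is untested.

Give your Ds primer and a walker matching 19-base 5' tails, ending the walker with ten degenerate bases plus a six-base palindrome. Anneal at 72°C for about 20 cycles, then at 55–65°C for only one to three. Dilute 25-fold and run 23–29 tail-primer cycles at 70–72°C, controls included. If only the pair makes bands, and a few clones show Ds continuing past the primer into tomato DNA, screen your plants.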